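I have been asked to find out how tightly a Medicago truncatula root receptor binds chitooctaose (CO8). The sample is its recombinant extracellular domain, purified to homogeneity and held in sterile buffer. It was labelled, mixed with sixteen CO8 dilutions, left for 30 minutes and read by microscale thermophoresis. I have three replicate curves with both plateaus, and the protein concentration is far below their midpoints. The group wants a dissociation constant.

Can I trust the concentrations after that wait? With living Medicago roots I could not, because their chitinases can remove about half the CO8 in 10 minutes. There I would give 1 mM acetazolamide for 30 minutes beforehand and throughout exposure. But these tubes hold only a pure binding domain, so nothing is present to cut the ligand, and no inhibitor is needed. I will use the concentrations as pipetted, fit signal = baseline + amplitude × [CO8]/(Kd + [CO8]), inspect the residuals and report Kd with its confidence interval.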